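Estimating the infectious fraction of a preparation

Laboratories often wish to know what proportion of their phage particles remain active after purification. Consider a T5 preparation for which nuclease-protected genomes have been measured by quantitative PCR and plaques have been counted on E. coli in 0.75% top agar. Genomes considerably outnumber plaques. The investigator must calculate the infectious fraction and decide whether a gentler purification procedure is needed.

The fraction is estimated as PFU/mL divided by genomes/mL, so every missed plaque is scored as an inactive particle. Conventional overlays of 0.5-0.75% can depress the numerator severalfold and make a sound preparation look damaged. Agarose offers no escape despite its purity. At equal low concentrations it can yield fewer plaques than agar, with half the diameter or less, probably because its stronger gel impedes the phage.

Establish the numerator first, beginning with 0.3% bacteriological agar over a 1.5% base. Plate the same dilutions in 0.2%, 0.3% and 0.5% agar, using duplicates in three independent trials with identical host density, layer volume and incubation. Divide each count by the product of milliliters plated and dilution, then plot log titer against agar concentration. Calculate the fraction from the region where further softening no longer raises the titer.

This check is necessary because the size of the effect is not established across phages. Since even the plateau may miss infectious particles, the resulting fraction is best read as a minimum when judging the purification.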